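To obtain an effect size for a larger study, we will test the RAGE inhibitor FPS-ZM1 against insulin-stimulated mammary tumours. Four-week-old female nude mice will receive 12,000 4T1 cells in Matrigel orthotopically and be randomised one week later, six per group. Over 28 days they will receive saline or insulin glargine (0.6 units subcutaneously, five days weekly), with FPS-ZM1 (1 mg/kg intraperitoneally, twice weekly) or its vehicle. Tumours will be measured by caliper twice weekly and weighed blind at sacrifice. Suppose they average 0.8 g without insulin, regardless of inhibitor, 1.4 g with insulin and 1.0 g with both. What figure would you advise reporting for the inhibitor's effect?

Report a 0.4 g reduction in mean final tumour weight in insulin-treated mice, from 1.4 to 1.0 g, or about 29%, with its confidence interval. State alongside it that there was no observed reduction without insulin.

The four groups make this interpretable. Insulin adds 0.6 g with vehicle and only 0.2 g with FPS-ZM1, so the interaction is also 0.4 g. You can describe this as removing about two-thirds of the insulin-associated gain, provided that denominator is explicit. The equal weights without insulin argue against general suppression of tumour growth, while randomisation, vehicle controls and blind weighing protect the comparison from the usual biases.

Six mice per group limits the precision of the estimate without biasing it. If the standard deviation were roughly 0.3 g, an illustrative value to replace with your own, the 95% interval would be about ±0.4 g for the comparison within insulin-treated mice and ±0.5 g for the interaction. The two-thirds figure is less stable still, because it divides one uncertain difference by another, so the difference in grams should be the headline.

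That uncertainty is normal for a pilot and is the reason for the larger study. Carry forward 0.4 g as the best estimate, together with the observed standard deviation, and choose a sample size that would also detect a somewhat smaller but still worthwhile effect. If the main claim will be specificity for insulin-stimulated growth, power the study for the interaction.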